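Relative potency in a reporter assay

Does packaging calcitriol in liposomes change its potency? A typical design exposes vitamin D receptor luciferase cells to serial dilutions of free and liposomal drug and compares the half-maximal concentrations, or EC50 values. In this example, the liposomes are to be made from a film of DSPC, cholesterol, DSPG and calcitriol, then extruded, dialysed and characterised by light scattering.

Each point on a dose-response curve pairs a measured signal with a calculated concentration. Free calcitriol reaches the well by dilution alone, whereas liposomal calcitriol must first survive extrusion and dialysis. In this DSPC formulation only about 2% does, and light scattering gives no warning. Plotting nominal concentrations therefore inflates the liposomal EC50 about fiftyfold.

Prepare the film with DOPC, which brings retention to around 60% at much the same size and zeta potential. Quantify calcitriol before extrusion and after dialysis by reversed-phase chromatography at 252 nm. The second concentration divided by the first, times 100, is the percentage loading. The assay remains essential, because ignoring the loss from DOPC would still inflate the EC50 about 1.7-fold.

Measure lipid as well, verify that the cells tolerate the lipid and volume at the top of the series, and run empty liposomes at corresponding lipid levels. Whether DOPC and DSPC carriers are equally active at equal dose is an open question, so label the result with the lipid used. For this comparison, use fresh DOPC liposomes and fit both curves against assay-based concentrations.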